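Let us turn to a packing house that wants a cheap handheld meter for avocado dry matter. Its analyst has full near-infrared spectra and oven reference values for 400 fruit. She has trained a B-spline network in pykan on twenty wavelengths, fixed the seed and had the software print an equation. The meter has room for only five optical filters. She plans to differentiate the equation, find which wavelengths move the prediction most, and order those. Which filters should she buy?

Most people would start differentiating straight away. But converting splines to elementary functions can give a faithful formula on one run and nonsense on an identical rerun, even though the network reproduces. Her ranking would inherit that accident.

She should first run about ten seeds and repeat at least three, including her worst and her favourite, about six times each, saving every equation. On validation fruit, she compares equation predictions e with network predictions n: fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))². Then she ranks wavelengths using only faithful, accurate equations, and checks that the rankings agree before ordering.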